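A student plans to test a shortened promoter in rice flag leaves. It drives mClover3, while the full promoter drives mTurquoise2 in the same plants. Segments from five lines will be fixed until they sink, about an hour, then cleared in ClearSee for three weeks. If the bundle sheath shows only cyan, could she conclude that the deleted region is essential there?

The comparison assumes that two components endure processing equally. When one is less securely held, preparation can remove it from a sample that otherwise looks excellent. The bacterial enzyme formate hydrogenlyase, purified under oxygen-free gas containing hydrogen, keeps its hydrogenase activity yet loses nearly all of one loose subunit, possibly because hydrogen weakens its contact.

Bright cyan, like that enzyme activity, vouches only for the surviving component. Green could fade during clearing, and a working promoter would be declared dead. The conclusion would therefore be unsafe in all five lines.

In rice blades, the fixation needed depends on the protein: 1.5 hours serves mTurquoise2, but mClover3 requires both scraping and three hours. Slow entry of fixative is a plausible explanation, and sinking does not show that fixation is adequate. She should scrape the adaxial face two or three times, then fix 5 mm segments in fresh 4% formaldehyde with 0.1% Silwet L-77 under vacuum, released five times initially and every 15 minutes afterwards. A known mClover3 line should retain its live signal through this procedure before she interprets any negative.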